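An average over unlike populations can misdescribe the very population of interest. Certain yeast transcripts, for example, are defined by accumulating when a nuclease is lost, yet their catalogue includes entries that fail this test, possibly misclassified stable transcripts. These give the averaged profile of DNA packaging a dip at transcript ends that confirmed members lack. Only separate profiles show whose feature it is.

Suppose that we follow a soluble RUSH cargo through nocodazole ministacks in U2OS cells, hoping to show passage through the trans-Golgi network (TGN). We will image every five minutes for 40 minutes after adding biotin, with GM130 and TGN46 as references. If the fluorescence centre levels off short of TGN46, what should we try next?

The centre treats all the cargo as one class, although molecules that left the ER late may still be at the cis face when others reach the TGN. Like the doubtful catalogue entries, these latecomers would lend the whole group a false property, here an apparent halt that suggests bypass. Unlike catalogue entries, they cannot be struck from a list, because both populations occupy the same stack. They must be separated by time or resolution.

In HeLa cells, a trans-Golgi plateau can conceal TGN accumulation. Findings differ among laboratories, so in U2OS cells this is a suspicion to test. Extend the chase to 60 minutes or more, ending when the ER is empty but the Golgi is still measurable. Examine plateau samples by immunogold electron microscopy, scoring each cisterna and the TGN separately. Then give the reporter a site for furin, a mainly TGN protease, and blot lysate and medium. Accept TGN passage if late imaging, gold distribution and cleavage of secreted cargo agree.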